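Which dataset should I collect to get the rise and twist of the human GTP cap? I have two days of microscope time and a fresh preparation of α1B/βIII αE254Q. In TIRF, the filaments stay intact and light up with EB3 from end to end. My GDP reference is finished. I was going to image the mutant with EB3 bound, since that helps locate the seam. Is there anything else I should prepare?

Most people would pick αE254Q as the gentlest change, but stability and even EB3 binding do not establish a faithful cap. On its own it grows too fast, nucleates roughly three times too fast and shows about half the expansion of the best mimic.

Prepare αE254N as well, and try 8 µM N plus 2 µM Q with 1 mM GTP. Before making grids, measure seeded growth across 5–30% Q, including both pure mutants and matching wild type. Fit a saturating exponential and choose the ratio that gives wild-type speed with straight, uniformly labeled filaments. Then check the on-rate, nucleation, persistence length and protofilament number, and verify the polymer's composition by mass spectrometry.

Leave EB3 off these grids. It makes the twist negative and pulls pure Q and the mixture to the same rise, concealing their difference. Reconstruct the 13-protofilament class without symmetry, expecting about 2% expansion and essentially GDP-like twist. Call it a mimic when you publish, since it binds EB3 roughly threefold more tightly than real tips do.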